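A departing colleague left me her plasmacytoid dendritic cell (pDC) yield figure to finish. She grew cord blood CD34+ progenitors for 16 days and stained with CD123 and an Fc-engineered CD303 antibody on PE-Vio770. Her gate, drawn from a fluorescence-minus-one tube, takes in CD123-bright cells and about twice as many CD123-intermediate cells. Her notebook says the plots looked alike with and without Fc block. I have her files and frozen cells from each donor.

If the intermediate cells are falsely positive, her yield is about threefold too large, since (high + intermediate)/high is three. Nothing she did excludes this. Nonspecific binding, probably involving CD64, can withstand an ordinary blocker and occur with engineered antibodies, and a tube missing the antibody says nothing about where it sticks.

So I need to thaw and restain. My conditions will be unblocked, her blocker, human IgG, TruStain FcX, IgG with FcX, and IgG with monocyte blocker. I expect to need a combination, and the last matters because cyanine tandems can themselves bind cells. Each blocker starts at 2.5 µL in a final 50 µL, with IgG titrated. Antibodies go straight in after 15 minutes at room temperature.

After gating live, lineage-negative, CD11c-negative events, I will pick whichever condition most reduces intermediate-cell CD303 brightness and positivity while sparing the bright population. Support for this is still narrow, so any stubborn signal gets checked by CLEC4C mRNA in sorted cells. The figure will count CD123-high cells that keep CD303.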